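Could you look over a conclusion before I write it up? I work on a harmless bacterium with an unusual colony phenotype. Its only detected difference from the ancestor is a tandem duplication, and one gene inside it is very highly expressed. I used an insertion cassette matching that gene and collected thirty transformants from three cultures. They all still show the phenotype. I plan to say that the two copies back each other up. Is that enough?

Not yet, because you may have made the same mutant thirty times. Matching sequences do not ensure equal recovery, and the copy causing your phenotype could be intact in every clone.

Start by assigning each insertion to a copy. Run two PCRs sharing a primer downstream of the insertion site. Anchor one upstream of the whole duplication and the other across its junction. These report on the first and second copies respectively. Check that the duplication is retained.

Your three cultures may contain many siblings, so build up to about a dozen independent clones. If both knockouts appear, compare their phenotypes. Severe skew has little documentation, and this tally shows whether it affects you.

If one is absent, consider a position-specific homology arm, though success is uncertain. Meanwhile, inspect the junction for an active gene reading into the second copy. Measure a junction-plus-promoter reporter against native-promoter and promoterless controls, watching for growth defects.

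Write that the copy you disrupted is dispensable in your assay. Reporters can implicate the other, but its necessity remains unproven.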